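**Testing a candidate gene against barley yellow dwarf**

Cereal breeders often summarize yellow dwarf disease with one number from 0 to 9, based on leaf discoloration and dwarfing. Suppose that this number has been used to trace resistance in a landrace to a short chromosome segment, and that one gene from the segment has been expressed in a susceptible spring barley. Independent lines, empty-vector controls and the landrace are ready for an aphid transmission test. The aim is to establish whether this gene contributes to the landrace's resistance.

Give discoloration and dwarfing a score each, and keep the two apart from the score sheet to the final report. A gene removed from its original background may relieve one and scarcely touch the other, even while lowering virus tenfold or more. A green but short plant would earn a poor breeder's number, and its resistance would be missed. Sums and maximum scores share this weakness.

Carry out the test as follows.

1. Define both scales from 1 (absent) through 2 (faint), 3 (clear) and 4 (extensive) to 5 (severe throughout). For discoloration, a 3 requires at least two affected leaves. Score coded pots against plants of the same line exposed to virus-free aphids.
2. Decide what is realistic. If mapping progeny homozygous for the segment were less healthy than the landrace, the transgenics will probably be too. Intermediate heterozygotes suggest that gene dose matters.
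3. Score on several dates, paced by the controls, because a line that is green early may discolor later.
4. Using about ten plants per line, run a Mann–Whitney test against empty-vector controls for each symptom, with correction for multiple testing. The lines need not equal the landrace.
5. Assay young leaves by RT-qPCR. Divide control load by line load, and identify the symptoms that follow this ratio.
6. Repeat with the responsive symptom declared in advance. Reproducibly lower virus plus one reduced symptom in independent lines demonstrates resistance, reported as incomplete if the other persists. Better appearance at the same load suggests tolerance.
7. If nothing changes, verify the splice form and the presence of protein before dismissing the gene.

Aphid transmission needs no extra check for blocked Agrobacterium delivery. Support for this division of symptoms rests on a single system outside the cereals, so plot one score against the other. If they move together, the customary number remains serviceable.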